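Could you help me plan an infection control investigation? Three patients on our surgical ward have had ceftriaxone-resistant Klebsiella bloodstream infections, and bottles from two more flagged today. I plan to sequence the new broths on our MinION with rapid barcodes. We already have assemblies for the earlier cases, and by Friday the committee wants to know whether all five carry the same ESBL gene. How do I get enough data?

Your comparison needs 25× coverage, so the pores must last 15–20 hours. Skip host depletion. Flagged broth already yields mostly microbial DNA, so you would gain only about 1.6-fold while risking impurities that end the run early.

Extract the broth as it comes with the inhibitor-removing BiOstic Bacteremia kit. Wherever A260/230 falls short of 2.2, use 1.8× AMPure XP beads, and pool only extracts that pass. Drop human reads computationally before comparing genes. That cutoff is a rule of thumb, so watch pore counts after loading.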